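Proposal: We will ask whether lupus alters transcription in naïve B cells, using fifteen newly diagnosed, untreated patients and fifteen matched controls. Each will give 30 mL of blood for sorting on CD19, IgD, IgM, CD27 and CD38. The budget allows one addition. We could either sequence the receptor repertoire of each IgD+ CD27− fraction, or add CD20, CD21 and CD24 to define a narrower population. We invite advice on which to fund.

Review: Steroid exposure is the standard criticism of lupus comparisons, but recruiting untreated patients disposes of it. The weaker point is the assumption that one operational definition captures the same cells in health and illness. Where it does not, a comparison of like with like quietly becomes a comparison of two blends. If more memory cells meet the naïve definition in patients, their genes will appear upregulated and be presented as an intrinsic lupus defect.

The literature is divided on the risk. With computational gating of sequencing-based protein measurements, about three in ten cells in this gate can be memory, and the share varies with disease. Limited data on fluorescence sorts from healthy adults suggest about 95% unmutated sequences. The disagreement is unresolved, so you need your own measurement.

Fund the receptor sequencing. It tests identity independently, which a post-sort purity run cannot. For each donor, confirm IgM/IgD expression and count mutations per sequence, bearing in mind that light mutation alone does not establish memory. If contamination differs by group, add a sensitivity analysis or confirm key genes in single cells.

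The narrower gates have been evaluated only computationally, outside autoimmunity, and leave the disease association in place. They also discard many cells, including CD21-low populations of interest in lupus. Return to them only if the sequences demonstrate contamination.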